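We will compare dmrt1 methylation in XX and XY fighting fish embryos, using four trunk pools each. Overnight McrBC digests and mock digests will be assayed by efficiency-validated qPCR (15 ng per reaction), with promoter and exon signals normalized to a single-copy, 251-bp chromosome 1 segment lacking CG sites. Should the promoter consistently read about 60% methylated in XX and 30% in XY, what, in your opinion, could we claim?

You could claim that the assayed dmrt1 promoter region is more methylated in XX than in XY embryonic trunks, with roughly twice the fraction of copies methylated enough for McrBC to cut.

The readings correspond to 40% and 70% of templates surviving digestion, a difference of about 0.8 qPCR cycles. That is measurable with validated efficiencies and consistent results across four pools per genotype.

Could overnight digestion damage the reference? McrBC requires methylcytosine preceded by a purine, and methylation in fish embryos is overwhelmingly at CG sites, so a CG-free segment should be essentially spared. Any slight loss from cutting near flanking sites, or from inhibition of amplification, should affect both genotypes alike and would not create this difference. The mock digests also account for incubation and buffer effects. The normalization is sound.

Report the percentages as McrBC-sensitive copies averaged over trunk tissue, since the assay does not resolve individual CpGs. The pattern fits lower dmrt1 activity in XX embryos, although it does not itself establish silencing or a role in determining sex.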